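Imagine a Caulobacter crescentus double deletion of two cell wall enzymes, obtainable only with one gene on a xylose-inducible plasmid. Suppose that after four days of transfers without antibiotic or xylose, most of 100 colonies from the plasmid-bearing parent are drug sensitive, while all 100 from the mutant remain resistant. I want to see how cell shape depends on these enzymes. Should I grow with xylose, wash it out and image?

Yes, deplete. Trouble making a strain can falsely suggest lethality, as with Vibrio cholerae O395 Δhnox ΔnosP, which thrives once its plasmid is gone. Your transfers would already address that possibility. The parent sheds the plasmid easily while the mutant holds on to it, so you have no cured null to study.

Shift washed cells into xylose-free medium and keep an induced culture for comparison. Since uninduced expression may persist, measure the remaining enzyme whenever you take images, and report shape against that level.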